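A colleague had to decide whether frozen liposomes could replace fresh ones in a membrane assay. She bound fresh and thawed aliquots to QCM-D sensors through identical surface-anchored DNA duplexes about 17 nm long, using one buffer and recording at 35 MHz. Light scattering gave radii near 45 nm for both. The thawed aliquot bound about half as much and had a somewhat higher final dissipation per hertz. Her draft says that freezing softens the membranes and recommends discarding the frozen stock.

Keep the stock until the traces have been reanalyzed. Halving the coverage of tethered liposomes raises dissipation per hertz by about 10% with no change in the particles. Frequency follows the amount bound, but flow interactions between neighbors make dissipation follow roughly its 0.85 power. There is no reachable dilute limit, so a zero-coverage intercept would not rescue the argument.

The decision should rest on fitting ΔD = a|Δf|^0.85 to each binding curve. Measure both shifts from just before binding, omit the noisy start, and bin along |Δf| so the final plateau counts only once. Verify that the free log-log slopes agree and lie near 0.85, then take a as the geometric mean of ΔD/|Δf|^0.85. That quantity should show no trend, including across the interval both aliquots reached. Should the exponents differ, compare dissipation at one common frequency shift.

If a agrees within replicate scatter, these data offer no evidence of softening, and the lower binding needs its own explanation. A reproducibly higher a after thawing would be consistent with softening, given the matched size, linker and buffer.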